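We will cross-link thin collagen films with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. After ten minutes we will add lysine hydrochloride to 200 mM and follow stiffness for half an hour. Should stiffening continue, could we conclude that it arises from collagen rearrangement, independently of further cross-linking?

That conclusion assumes that a very strong treatment must be a very effective one. Output often turns downward as the drive increases, because something unhelpful increases with it. In yeast, two strong DNA nicks flanking a gene array can add fewer repeats than an unequal pair, possibly because simultaneous breaks spoil repair.

Here the extra lysine brings extra chloride, and you could mistake lingering cross-linking for rearrangement. In this buffer, colour develops fastest near 50 mM lysine hydrochloride, and 200 mM lags even 20 mM, probably through salt.

Please compare 20, 50, 100, 150 and 200 mM in clear solution at 437 nm, including 50 mM with 150 mM NaCl to test the salt explanation. Choose on the first half hour, since high doses converge by 24 hours. Then wash the films and, because colour is indirect, assay residual aldehyde before crediting rearrangement.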